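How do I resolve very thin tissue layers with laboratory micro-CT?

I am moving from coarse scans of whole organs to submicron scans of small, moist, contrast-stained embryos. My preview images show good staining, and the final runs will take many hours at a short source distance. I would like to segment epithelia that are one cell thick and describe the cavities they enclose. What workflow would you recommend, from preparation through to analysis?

Wrap the sample tube in layers of reflective Mylar. A specimen parked near the source for hours receives extra heat, which can weaken the signal from thin epithelia, smear their edges, and collapse membranes. Mylar reflects radiant heat and is nearly transparent to X-rays. People tend to rely on rigid mounting, settling time, and drift software, but the heating continues after the wait, and shifting projections will not put deformed tissue back.

In practice, start with confocal imaging if true cavity dimensions matter. Micro-CT preparation can cause shrinkage, possibly through the stain's high osmolarity, so CT volumes tend to come out low.

Next, transfer the stained embryo into just-melted cocoa butter in a plastic straw around 4 mm in diameter. Once solid, the butter cradles it without crushing it or letting it dry. Add a few close-fitting layers of Mylar over the specimen, anchor them outside the view, and turn the stage through 360 degrees to make sure they clear everything.

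Give the assembly time to equilibrate. Take a projection, wait several minutes, and repeat it at that angle. If features still shift, use additional layers or move farther from the source. Then scan your target organ at roughly 0.5–0.6 μm. A whole early embryo needs about 1.5 μm or stitched overlapping fields.

For analysis, try a plain intensity threshold. You might expect a crystalline fat to look speckled, but cocoa butter gives a smooth background even at half a micron, probably because attenuation is similar throughout. Deal with voids or texture only if they turn up. Strongly phase-sensitive imaging may behave differently.

Finally, look for sharp, unbroken layers, confirm what they are in histological sections, and compare the cavities with your optical images.

How much the film helps has not been pinned down. You can find out on your instrument with wrapped and unwrapped scans of an expendable embryo. Do the wrapped one first, since heat damage may be permanent.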